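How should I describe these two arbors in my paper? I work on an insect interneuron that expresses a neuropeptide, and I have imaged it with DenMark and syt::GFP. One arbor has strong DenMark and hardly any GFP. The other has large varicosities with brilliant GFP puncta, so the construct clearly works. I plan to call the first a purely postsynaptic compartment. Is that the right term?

For now, write "putative input, synaptic output unresolved." In peptidergic cells, syt::GFP can mainly follow dense-core vesicles. Your brilliant varicosities may therefore be peptide stores, and they do not show that you could detect small clear-vesicle synapses elsewhere.

Trace single-cell clones with a membrane marker so that overlapping cells cannot mimic a mixed branch. Then compare nsyb::GFP and peptide immunostaining with your existing markers, region by region. DenMark plus nsyb::GFP puncta without peptide suggests both input and synaptic output, even where syt::GFP is absent. DenMark alone, with both vesicle reporters tested, supports input. Faint continuous label along a primary neurite is probably transport.

Confirm disputed regions by serial-section immunogold electron microscopy, requiring clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Sample between varicosities too. Peptide-based labeling misses many peptide-poor profiles, so finding few synapses need not mean that few exist.

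The reporters' preferences are inferred from staining in one cell class, and your neuron could still prove well polarized.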